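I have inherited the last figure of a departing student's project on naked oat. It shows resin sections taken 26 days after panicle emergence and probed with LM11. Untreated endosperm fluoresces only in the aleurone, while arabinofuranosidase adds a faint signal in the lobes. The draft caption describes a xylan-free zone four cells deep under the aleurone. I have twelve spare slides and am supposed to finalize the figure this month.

I cannot keep that caption until I have seen the zone after alkali. These are the very layers in oat that resist arabinofuranosidase and then label strongly with NaOH. Acetyl groups probably hide the backbone, and the enzyme cannot remove them.

All slides will get 30 minutes in 2 M urea and a thorough PBS wash. I will spend four on a pilot around 0.1 M NaOH for 30–60 minutes at room temperature, looking for the mildest condition where labeling stops rising and nothing lifts. The rest will cover that condition, enzyme alone, buffer alone and controls. After washing to neutrality, I will block in 1% BSA for half an hour, then give LM11 an hour on the bench and a night at 4 °C.

The alkali image becomes the main panel, with the others beside it at matched exposure. Any new signal must disappear with xylanase and with antibody preabsorbed on wheat arabinoxylan. If it does, I will write "masked xylan." These qualitative images cannot establish acetylation, because alkali also loosens walls and cleaves ferulate esters.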